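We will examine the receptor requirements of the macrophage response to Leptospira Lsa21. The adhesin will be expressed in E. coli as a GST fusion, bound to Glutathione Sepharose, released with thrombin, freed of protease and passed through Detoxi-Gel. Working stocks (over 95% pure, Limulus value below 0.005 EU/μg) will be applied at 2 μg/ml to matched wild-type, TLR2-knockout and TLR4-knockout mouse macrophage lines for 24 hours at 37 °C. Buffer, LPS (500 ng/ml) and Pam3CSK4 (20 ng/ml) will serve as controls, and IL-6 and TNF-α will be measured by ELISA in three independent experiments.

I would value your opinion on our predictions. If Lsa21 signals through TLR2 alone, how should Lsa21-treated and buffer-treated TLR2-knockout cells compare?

Let's imagine that we finish with the wrong receptor assignment, even though buffer was quiet, LPS failed only in the TLR4 knockout and Pam3CSK4 failed only in the TLR2 knockout. Those controls show that the cells and ELISAs work, but they cannot see what came along with Lsa21, so we work back to the purification.

Our first suspect is E. coli LPS, which could stimulate TLR2-knockout cells through TLR4 and suggest a second receptor. However, 2 μg/ml at less than 0.005 EU/μg gives under 0.01 EU/ml, or roughly 1 pg/ml. We would generally need tens to hundreds of times more for substantial cytokine release. The Limulus assay would have to be badly inhibited, and nothing here suggests that, so we can set LPS aside.

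Our second suspect is E. coli lipoprotein, which Limulus does not detect and Detoxi-Gel does not reliably remove. Contamination at 0.1% would supply 2 ng/ml, potentially enough to stimulate TLR2, although affinity capture followed by thrombin release should limit carryover. This is the more credible route to a mistaken attribution. But lipoprotein also needs TLR2, so it would be silent in the knockout and cannot change our prediction. It matters only when we argue backwards from the pattern to Lsa21 being the ligand. For that claim, we would check that proteinase K digestion abolishes activity, since lipopeptide activity generally survives it.

So, if Lsa21 signals through TLR2 alone, we expect Lsa21-treated TLR2-knockout cells to be indistinguishable from buffer-treated ones, with both IL-6 and TNF-α at baseline. Those cells should still respond strongly to LPS, while wild-type and TLR4-knockout cells should respond to Lsa21 at broadly similar levels. A reproducible rise above buffer in the TLR2 knockout would argue against TLR2 acting alone.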